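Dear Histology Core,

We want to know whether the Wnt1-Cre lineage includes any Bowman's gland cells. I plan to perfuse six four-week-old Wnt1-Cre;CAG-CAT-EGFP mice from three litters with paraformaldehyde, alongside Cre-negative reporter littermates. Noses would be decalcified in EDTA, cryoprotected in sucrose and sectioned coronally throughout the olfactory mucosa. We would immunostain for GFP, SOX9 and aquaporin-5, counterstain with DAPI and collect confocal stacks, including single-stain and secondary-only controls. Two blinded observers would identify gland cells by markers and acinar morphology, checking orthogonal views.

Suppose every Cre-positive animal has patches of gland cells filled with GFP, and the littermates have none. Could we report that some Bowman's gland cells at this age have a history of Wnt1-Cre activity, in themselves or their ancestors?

The proposed claim depends on whether the GFP reflects Cre-mediated recombination and whether it lies inside gland cells. In this reporter, Cre permanently removes the CAT cassette, allowing GFP expression in that cell and its descendants. The label therefore records a history of activity without showing when or where it occurred.

Fixed olfactory mucosa can autofluoresce, and secretory cells can bind antibodies nonspecifically. However, either effect should also appear in identically stained Cre-negative littermates, as should reporter leakage without Cre. Bleed-through from the SOX9 or aquaporin-5 channels is covered by the single stains. EDTA decalcification generally preserves antigens, and any loss would tend to hide positive cells rather than create them.

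Mistaken identity deserves more attention, because Wnt1-Cre labels olfactory ensheathing cells and much of the mesenchyme surrounding the glands. Their processes could make an unlabelled acinus look green in a projection. Here, though, the cells would be filled with GFP, identified by two markers and acinar shape, and checked in orthogonal views with a nuclear stain. Thin processes wrapped around a gland are unlikely to meet those criteria.

Recombination in a parent's germline could also mislead, but an inherited recombined reporter should give widespread labelling rather than patches, and could appear in Cre-negative littermates. Finally, the transgene might be active outside the neural crest, including in placodal cells or the glands themselves. That would threaten a claim of neural crest origin or endogenous Wnt1 expression, but the proposed wording asserts neither. Likewise, incomplete recombination could underestimate the labelled fraction without undermining a statement about some cells.

None of these risks is likely to overturn the reading, so the work should go ahead as planned. Given the described result in all six animals, it could be reported with high confidence that some Bowman's gland cells at four weeks have a history of Wnt1-Cre activity, in themselves or their ancestors.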